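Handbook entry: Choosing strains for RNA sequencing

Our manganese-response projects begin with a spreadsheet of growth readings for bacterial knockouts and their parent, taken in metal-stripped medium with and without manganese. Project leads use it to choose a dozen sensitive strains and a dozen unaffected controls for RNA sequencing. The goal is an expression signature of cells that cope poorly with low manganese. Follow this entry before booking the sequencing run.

These spreadsheets usually come from cultures in which every other metal was restored. Since even 1 µM iron can rescue a sensitive knockout, your "unaffected" controls may include the very strains you want, distorting the signature.

1. Read the medium recipe. If iron was added, treat negatives as unresolved.
2. Preculture overnight in Chelex-treated RPMI with 1% casamino acids, adding just 1 mM MgCl₂ and 100 µM CaCl₂. This keeps manganese, iron and zinc low from the outset.
3. Dilute 1:100 into that base, base with each metal singly at 1 µM, and base with all three. Masking is documented for only one gene, so this checks your own strains.
4. Compute knockout/parent ratios from blank-corrected, pre-plateau densities. Sensitive strains fall below one and recover with manganese, whether or not iron also helps. Controls should stay near one throughout.
5. Confirm that calprotectin reproduces each defect while its variant lacking manganese binding does not, because the base cannot establish specificity.
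6. Harvest RNA from base and manganese-supplemented cultures, since added iron could suppress the response.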